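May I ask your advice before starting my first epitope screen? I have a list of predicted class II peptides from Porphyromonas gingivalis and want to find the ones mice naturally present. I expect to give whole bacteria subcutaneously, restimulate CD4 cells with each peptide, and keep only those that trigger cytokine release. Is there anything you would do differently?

Yes, reverse the order. Your design can miss a real P. gingivalis epitope, so a blank is no reason to reject one, though the evidence is a single miss without a priming control. Inject peptide pools in adjuvant to multiply the rare specific cells, and give control mice adjuvant alone. On day 12, test CD4 cells against peptides and killed bacteria side by side. You need the bacteria because free peptide can skip natural processing. Narrow the responding pools in fresh mice, and advance the peptides that pass both tests.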